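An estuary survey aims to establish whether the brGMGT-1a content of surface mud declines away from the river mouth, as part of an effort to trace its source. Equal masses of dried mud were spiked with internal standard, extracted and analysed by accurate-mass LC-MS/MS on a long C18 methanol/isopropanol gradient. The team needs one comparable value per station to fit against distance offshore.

A bridge removes two hydrogens from brGDGT-1a, so m/z 1022.010 becomes 1019.994. A ring does likewise, so mass cannot exclude brGDGT-1b. Nor does compactness predict retention: although bridged isoprenoids elute early, expect brGMGT-1a as two peaks roughly 0.4 and 0.7 minutes after brGDGT-1a. Therefore search that following minute first, at 3 ppm. Because bridging ties the chains together, confirm candidates by suppressed whole-chain loss in MS/MS. Each station's value is then their summed area divided by the standard's. These offsets come from one method, so verify yours with a characterised extract.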